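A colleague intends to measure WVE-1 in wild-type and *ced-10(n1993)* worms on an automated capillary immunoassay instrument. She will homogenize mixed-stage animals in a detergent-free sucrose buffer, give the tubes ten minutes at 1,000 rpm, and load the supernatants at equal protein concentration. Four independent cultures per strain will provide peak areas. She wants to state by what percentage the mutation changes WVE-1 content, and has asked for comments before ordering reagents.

The replication is sensible, but the sample preparation cannot deliver that percentage. Even such a slow spin pellets a substantial share of WVE-1, and the share depends on genotype. This mutant both contains less WVE-1 and sends more of it to the pellet. Her supernatants would combine the two effects and exaggerate a real loss. Loading equal protein does not restore what was left in the tube.

I recommend the following changes.

1. Mix each homogenate well and set aside an input aliquot before centrifuging. This is the most important addition, because the percentage should come from it.
2. Spin the remainder as planned. Transfer the supernatant and note its volume.
3. Resuspend the pellet in homogenization buffer to that same volume, so that signals from the two fractions can be compared directly.
4. Heat input, supernatant and pellet in the instrument's SDS sample buffer until dissolved. Run equal volumes within the linear range, detecting WVE-1 and a soluble control protein.
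5. Confirm that pellet (P) plus supernatant (S) matches the equivalent input.
6. Calculate p = P/(P + S) for each strain. For the same material, supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control), with both ratios expressed as mutant over control. This shows how much of the apparent drop is due to the spin.

The extra pelleted protein may be on membranes or inside unbroken tissue and embryos, but discarding it biases the result in either case. If the soluble control also shifts between fractions, or a fresh preparation disagrees, she should suspect uneven breakage. Matching stages and homogenizing more thoroughly would be the first things to try.

She should order enough capillaries for all three samples from every culture, calculate the percentage from the inputs normalized to total protein, and report the pelleted shares as a separate result.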